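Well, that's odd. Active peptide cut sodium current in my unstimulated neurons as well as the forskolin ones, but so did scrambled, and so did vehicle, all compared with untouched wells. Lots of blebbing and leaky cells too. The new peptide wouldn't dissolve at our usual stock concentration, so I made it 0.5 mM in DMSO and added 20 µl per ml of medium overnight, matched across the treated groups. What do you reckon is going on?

It's almost certainly the DMSO. Adding 20 µl per ml gives about 2%, enough overnight to explain the blebbing, leak and reduced current in every treated group. This run can't tell you whether the peptide works.

Aim for 0.1% or less. Your 10 µM dose would need a 10 mM stock, so try another solvent: water with a little acetic acid for a basic peptide, or dilute ammonium bicarbonate for an acidic one, with brief sonication. Spin it and measure what stays dissolved after dilution. Failing that, your existing stock gives 1 µM at 0.2%, or you could shorten exposure or order a more soluble version.

First compare untouched cells with 0.1, 0.2 and 2% DMSO overnight, checking morphology, leak and current. Repeat the forskolin experiment once vehicle matches untouched.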